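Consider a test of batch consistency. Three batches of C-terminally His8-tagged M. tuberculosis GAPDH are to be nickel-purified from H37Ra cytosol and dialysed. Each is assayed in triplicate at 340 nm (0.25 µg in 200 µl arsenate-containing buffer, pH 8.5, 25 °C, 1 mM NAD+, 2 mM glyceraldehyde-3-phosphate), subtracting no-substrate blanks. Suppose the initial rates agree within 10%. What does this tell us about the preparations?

GAPDH oxidises glyceraldehyde-3-phosphate while reducing NAD+ to NADH, which absorbs at 340 nm. Arsenate takes the place of phosphate and gives a product that hydrolyses spontaneously, so the reaction keeps running forward. After the no-substrate blank is subtracted, the initial slope measures substrate-dependent NADH formation. Each assay contains the same 0.25 µg of protein, so comparing slopes amounts to comparing specific activities.

It is natural to wonder about the tag. GAPDH works as a tetramer, and eight histidines at the C-terminus could conceivably affect folding, assembly or substrate access differently from a tag at the other end. That would matter if the aim were to compare constructs or to give the activity of the untagged enzyme. Here, all three batches have the same sequence with the same tag in the same place. If the tag lowered activity by a third, for example, it would do so in all three and leave their ratios unchanged. Tag position therefore has no bearing on whether these batches agree.

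What can differ between batches is the fraction of protein that is active enzyme, through contamination, oxidation of the catalytic cysteine or damage during dialysis. A substantial loss in one preparation would appear as a lower rate per microgram. The triplicates show the precision of the assay, while the three separate purifications test the repeatability of the preparation. A spread within 10% is about what ordinary pipetting and protein measurement could produce.

The three preparations thus have the same specific activity to within about 10% under these conditions. The purification gives reproducibly active His8-tagged GAPDH, and the batches can be treated as equivalent in activity for this assay.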